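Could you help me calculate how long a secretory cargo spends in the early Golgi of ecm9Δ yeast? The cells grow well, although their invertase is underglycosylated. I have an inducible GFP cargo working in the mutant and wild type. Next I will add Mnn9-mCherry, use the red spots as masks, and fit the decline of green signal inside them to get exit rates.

Replace Mnn9 as your mask before fitting anything. This mannosyltransferase subunit may be impossible to tag in ecm9Δ, and it is depleted from that mutant's Golgi. Your masks could miss cisternae in just one strain, biasing the rates.

Start with Yol107w, which tolerates C-terminal 3×EGFP in both backgrounds, and make the cargo red. A red Yol107w fusion would need its own brightness and tolerance checks. Verify cis localization against Anp1 in wild type, then compare total and punctate marker signal between strains. Fit exit rates only once the masks are comparable.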